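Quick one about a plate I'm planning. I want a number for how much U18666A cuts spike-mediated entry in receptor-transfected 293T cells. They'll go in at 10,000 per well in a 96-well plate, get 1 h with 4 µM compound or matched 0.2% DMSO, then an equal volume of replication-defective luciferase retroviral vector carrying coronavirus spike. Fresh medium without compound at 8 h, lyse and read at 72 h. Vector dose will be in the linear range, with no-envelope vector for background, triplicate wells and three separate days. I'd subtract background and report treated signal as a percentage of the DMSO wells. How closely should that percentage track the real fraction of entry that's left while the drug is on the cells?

This assay works best for inhibitors that stop a particle for good and leave the cell alone, because it treats light at 72 h as a count of earlier entry events. U18666A acts on the cell, blocking NPC1 and trapping cholesterol in late endosomes, so both assumptions deserve a look.

Damaged or fewer cells would give less light and mimic an entry block. However, your cells see 4 µM for an hour, then 2 µM once the vector is added, followed by nearly three days in fresh medium. That is a mild exposure, within the range routinely used overnight on cultured cells, and the DMSO is matched and falls to 0.1%. A false halving of entry would need about half the cells or their expression capacity to be lost, which is unlikely. A parallel viability reading would confirm that.

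The opposite risk is that stalled particles finish entering after washout and make the drug look weaker. The medium change removes most free vector, though, and the remainder loses infectivity over hours or is degraded in endosomes. Meanwhile, this cationic amphiphile lingers in acidic compartments, and the cholesterol accumulation also takes hours to clear. I would expect limited rescue, which matters mainly if the block is nearly complete. For illustration, recovery of 5% of blocked particles would turn a true 40% into 43%, but a true 2% into about 7%.

With a linear vector dose and background subtracted, your percentage should track the remaining entry reasonably well, probably within the assay's ordinary scatter of roughly 10 to 15 percentage points, with very low values being less exact. Report it as entry at 2 µM after a 1 h pretreatment at 4 µM, or add compound to the inoculum if you want 4 µM throughout. A VSV-G vector alongside would help if you also want to claim that the effect is specific to spike.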